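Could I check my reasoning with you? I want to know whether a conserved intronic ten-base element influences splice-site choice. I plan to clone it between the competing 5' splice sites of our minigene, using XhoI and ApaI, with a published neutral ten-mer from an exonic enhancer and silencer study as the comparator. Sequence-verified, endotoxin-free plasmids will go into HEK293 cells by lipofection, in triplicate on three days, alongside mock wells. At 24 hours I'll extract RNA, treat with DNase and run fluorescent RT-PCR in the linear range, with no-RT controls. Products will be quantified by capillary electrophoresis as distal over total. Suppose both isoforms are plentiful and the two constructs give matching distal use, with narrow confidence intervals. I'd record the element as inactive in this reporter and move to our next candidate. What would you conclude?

Let's start with the transcript and see where the ten bases end up. When the distal site is used, they leave with the intron. When the proximal site is used, they stay in the messenger RNA. The insert could therefore affect both splicing and the survival of one isoform, for instance by introducing a stop codon that triggers decay. However, decay would have to cancel a splicing shift almost exactly to produce matching ratios, so that seems an unlikely explanation.

Next we turn the RNA into peaks. The shorter product may amplify better, but equal insert lengths make that bias much the same for both constructs. DNase and no-RT controls cover plasmid carryover. Transcripts that retain the intron could escape our count, but we are asking about the choice between two sites. With both isoforms plentiful, the ratio also has room to move either way.

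That leaves the subtraction we make at the end. We have measured the element's effect minus the comparator's, and we can call the element inactive only if the comparator does nothing here. Its neutrality was established in an exonic assay with particular neighbouring bases. Between competing donors, a bound protein can act differently, and joining the ten-mer to XhoI and ApaI sites creates new overlapping motifs. ApaI itself supplies a GGG, which adjacent guanines could extend into a stronger hnRNP H/F site. Both inserts might then shift splicing similarly, and narrow intervals would not reveal it. An empty vector would not settle this, because it changes the spacing.

I would conclude that the element behaves like this particular ten-mer, with a modest but real risk that both are active. Before dropping it, I would make one addition: a small set of same-length comparators, including a mutant of the conserved bases and an unrelated ten-mer, chosen to avoid junction motifs. If they all match, I would be fairly confident in recording it as inactive in this reporter.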